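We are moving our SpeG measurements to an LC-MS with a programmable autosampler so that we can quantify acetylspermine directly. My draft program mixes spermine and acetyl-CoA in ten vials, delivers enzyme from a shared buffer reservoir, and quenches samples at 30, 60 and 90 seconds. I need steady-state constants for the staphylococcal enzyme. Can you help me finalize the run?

Reprogram the autosampler to deliver acetyl-CoA last. Whatever the detector, SpeG arriving without polyamine can show sigmoidal spermine kinetics and around a thousandth of its primed efficiency, possibly because its allosteric site starts empty.

Keep 4 mM spermine in the enzyme stock and 0.4 mM in a 40× reservoir, counting the resulting 10 µM carryover. Dispense enzyme into each spermine concentration, pause, and then trigger with acetyl-CoA. Lengthen that pause until rates stabilize. Since the gain from ordering alone is uncertain, queue matched vials using your original program too.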